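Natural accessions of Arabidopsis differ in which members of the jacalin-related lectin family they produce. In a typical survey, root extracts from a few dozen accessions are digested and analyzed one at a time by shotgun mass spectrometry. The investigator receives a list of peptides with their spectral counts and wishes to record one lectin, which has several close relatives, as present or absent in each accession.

A two-peptide rule can credit this lectin to accessions lacking its gene, since negatives may yield several "unique" peptides. Insisting on none may exclude no accession. Instead, take all residues ever covered by the lectin's exclusive peptides, calculate the percentage covered in each accession, and plot it against those peptides' mean count. Strong signal throughout indicates presence, while faint, scattered signal indicates probable absence. Error rates are unknown, so verify representative calls by sequencing. Coverage fails in mixed tandem mass tag batches, where negatives can appear almost complete. There, compare intensities with same-batch known negatives and confirm independently.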